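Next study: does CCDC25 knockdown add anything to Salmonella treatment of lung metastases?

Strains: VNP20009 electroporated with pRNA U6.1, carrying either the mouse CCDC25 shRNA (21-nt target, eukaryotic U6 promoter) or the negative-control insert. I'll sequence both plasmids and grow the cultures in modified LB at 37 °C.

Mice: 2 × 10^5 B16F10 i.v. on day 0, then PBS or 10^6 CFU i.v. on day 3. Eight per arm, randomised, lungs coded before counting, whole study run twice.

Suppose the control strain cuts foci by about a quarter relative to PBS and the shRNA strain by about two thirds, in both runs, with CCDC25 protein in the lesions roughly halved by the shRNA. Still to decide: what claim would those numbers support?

Scaled to 100 foci with PBS, you would have about 75 with the control strain and 33 with the shRNA strain, so the hairpin removes roughly 55% of what Salmonella alone leaves.

I wondered whether the hairpin could change bacterial fitness. The shRNA strain would need to colonise considerably better, plausibly severalfold, to turn a quarter reduction into two thirds. Yet the strains share a backbone and differ by only tens of bases in several kilobases, and U6 should drive little transcription in Salmonella. Any hairpin burden would more likely weaken the strain, and better colonisation would not readily explain lower CCDC25.

Plasmid loss without selection, or inefficient transfer to host nuclei, could also limit silencing while the tumour cells double roughly daily. But both would shrink the difference between strains, and halved protein in the lesions indicates that enough was delivered.

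Those numbers would support the claim that VNP20009 carrying CCDC25 shRNA lowers lesional CCDC25 and suppresses B16F10 lung foci more than the matched control strain, with knockdown the likeliest reason. Since you treat on day 3, after seeding, describe it as reduced outgrowth of early metastases. Claiming synergy would need a knockdown-only arm.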